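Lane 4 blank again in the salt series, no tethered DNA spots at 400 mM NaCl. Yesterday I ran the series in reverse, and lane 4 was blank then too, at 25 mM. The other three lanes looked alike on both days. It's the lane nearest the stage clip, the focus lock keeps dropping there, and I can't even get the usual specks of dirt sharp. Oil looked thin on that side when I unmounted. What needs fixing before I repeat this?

Fix the oil contact and mounting at lane 4. The failure follows the lane regardless of salt, and blurred dirt means you aren't imaging the surface, so the DNA may well be there. Too little oil is likeliest, followed by the clip tilting or bowing the coverslip, then the objective touching the holder near the edge of its travel.

1. Clean the objective and coverslip, and apply enough fresh oil to stay in contact across all four lanes. Travel slowly to lane 4 and back. If you have a Bertrand lens, check for bubbles using transmitted light with the lasers off.
2. Seat the chamber flat, with no tape, glue or dried oil under its edges. Move the clip away from lane 4 and use light, even pressure.
3. Check that the objective clears the insert and clip there. If it is close, shift the chamber so that lane 4 sits nearer the centre of the opening.
4. Before using any DNA, visit every lane in a test chamber containing a few stuck fluorescent beads. They should be equally sharp, with the lock holding for a few minutes. Note the focus positions, since a steady slope indicates tilt and a sudden change near the clip suggests bending or contact.

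If the last chamber is still wet, try it first. Recovery with fresh oil alone gives you the answer. Otherwise, rotate it by 180 degrees. Trouble that stays beside the clip comes from the mount, whereas trouble that follows lane 4 comes from the chamber, such as glue on the glass or an air-filled channel. Only if the surface is sharp and still blank would I investigate that lane's flow and tethering.

For the repeat, confirm spots in all four lanes in the same starting buffer before changing the salt. If that position remains unreliable, use the three good lanes across two chambers, with one salt concentration shared between them.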